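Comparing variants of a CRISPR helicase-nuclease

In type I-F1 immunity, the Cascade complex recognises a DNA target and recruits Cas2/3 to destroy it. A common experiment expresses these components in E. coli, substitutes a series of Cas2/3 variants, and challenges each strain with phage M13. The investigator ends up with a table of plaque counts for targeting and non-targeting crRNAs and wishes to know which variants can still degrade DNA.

That table cannot settle the question, because Cascade can suppress M13 without Cas2/3. The entire reduction may reflect binding, and a non-targeting crRNA abolishes binding and degradation together.

First compare the targeting crRNA alone, with Cas2/3, with Cascade, and with both. If protection disappears without Cas2/3, plaques are a valid test. If Cascade protects as well as the complete system, they do not demonstrate even residual activity.

In that case, transform every strain with a multicopy plasmid containing the PAM and a full-length, fully matched protospacer, and separately with a non-target plasmid. Plate serial dilutions with inducer and selection for all plasmids. For at least three independent experiments, calculate:

Interference = non-target colonies per µg ÷ target colonies per µg.

Cascade alone produces marked partial interference, so its value is the baseline, and only the excess belongs to Cas2/3. Check that wild type exceeds this baseline by clearly more than replicate scatter, then compare each variant with both. Because colony counts are indirect, confirm degradation with purified proteins.

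This behaviour is known from one system expressed in E. coli. Repeat the component comparison whenever the system, target or expression level changes.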